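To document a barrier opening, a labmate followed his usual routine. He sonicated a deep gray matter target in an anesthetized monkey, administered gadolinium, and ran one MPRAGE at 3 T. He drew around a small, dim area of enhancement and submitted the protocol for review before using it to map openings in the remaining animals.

After injection, gadolinium sits both in leaky tissue, which is stationary, and in blood, which moves. He should exploit that difference with T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), whose echo train attenuates moving blood. His MPRAGE may hide weak leakage, and FLASH would level the background yet leave misleadingly bright vessels. I recommend setting TR to 700 ms and TE to roughly 6.4 ms, then outlining foci absent from the untreated hemisphere. Because the evidence is limited and inconsistent across labs, he should initially acquire gradient echo as well and compare.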